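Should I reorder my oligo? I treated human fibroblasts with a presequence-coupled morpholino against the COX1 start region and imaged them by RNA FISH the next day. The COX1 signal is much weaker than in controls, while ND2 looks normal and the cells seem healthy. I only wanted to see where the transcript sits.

Keep it for now. Even without cleavage, blocking COX1 can rapidly remove much of its mRNA in cells, though not in isolated mitochondria. Quantify COX1 relative to ND2 within 48 hours, and confirm the block by labeling nascent proteins under emetine. Add a morpholino roughly 200 nucleotides in, which should preserve translation and signal. Lost translation might be responsible, but ribosome inhibitors move this RNA down, up or nowhere depending on the lab, for reasons unknown. Check your fibroblasts directly, and retest whenever you change targets.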